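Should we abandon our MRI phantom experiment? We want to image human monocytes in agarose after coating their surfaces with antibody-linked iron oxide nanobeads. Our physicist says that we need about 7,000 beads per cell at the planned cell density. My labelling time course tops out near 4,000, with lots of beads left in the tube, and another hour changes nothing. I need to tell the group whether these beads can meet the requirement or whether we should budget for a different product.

Don't reject them yet. A single incubation can stop at around half of what cells will hold, so 7,000 may be reachable. Your leftover beads could mostly be poor binders, which would also explain why the extra hour was useless.

Try successive batches. For each million cells in 100 µL of chilled PBS/BSA, add 70,000–200,000 beads per cell and leave for 30 minutes at 4°C, with a gentle mix every 10. Collect the cells at 300 × g for 10 minutes, discard the supernatant, and resuspend with a new batch. Follow parallel samples for up to five batches, washing twice before measuring iron against bead standards containing cells. Loading often finishes by the third.

Base the purchase on where loading finally stops. Include antigen-negative cells to see how much of the gain is nonspecific. Results may differ between suppliers, and the advantage over one big dose is poorly documented, so also try one incubation matched for total beads and time. If fresh batches leave you below 7,000, then shop around.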